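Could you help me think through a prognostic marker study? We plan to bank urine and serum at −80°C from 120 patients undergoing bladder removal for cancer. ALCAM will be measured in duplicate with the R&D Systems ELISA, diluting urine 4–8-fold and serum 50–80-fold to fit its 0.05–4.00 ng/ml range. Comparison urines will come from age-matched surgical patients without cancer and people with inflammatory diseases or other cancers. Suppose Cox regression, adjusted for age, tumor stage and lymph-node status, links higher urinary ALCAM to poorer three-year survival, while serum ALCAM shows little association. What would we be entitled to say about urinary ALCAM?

The first question is whether urinary ALCAM could simply be measuring bleeding, since bladder tumors bleed and serum contains more ALCAM than urine. The planned dilutions suggest a concentration gap of roughly ten to a few tens of times. Blood would therefore need to make up several percent or more of a specimen to supply most of a typical urinary signal. Urine is visibly red at roughly 0.1% blood, which would add only about 0.05 ng/ml if serum contained 100 ng/ml. Ordinary hematuria is thus too small a source, and the occasional heavily bloodstained specimen can be excluded in a sensitivity analysis.

Urine concentration also varies with fasting and perioperative fluids. This can shift individual values severalfold, but it would create a false association only if patients who later died had systematically more concentrated urine. It is more likely to add scatter and weaken a real relationship, which adjustment for urinary creatinine would help to show.

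The weak serum association does not contradict the urinary one. Serum pools ALCAM from many tissues, whereas urine directly bathes the tumor, so local release could be conspicuous in urine and lost against the circulating background.

The result would support saying that higher urinary ALCAM at cystectomy is associated with poorer three-year survival in this cohort, independently of age, stage and nodal status, making it a candidate prognostic marker. It would not establish that shedding causes progression, that all the protein comes from tumor cells, or that testing improves treatment decisions. The comparison urines address disease specificity rather than prognosis, and superiority over serum would require a direct comparison of the two markers. Clinical use would need a prespecified model or cutoff to improve prediction in an independent cohort.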